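How can a smooth calibration give wrong answers? Physiologists calibrate voltage-sensitive dyes by adding potassium to cells and calculating the resulting voltages. If they assume too much permeability to other ions, the calculated range shrinks, and the dye seems more sensitive than it is. An error in what was assumed has moved into what was estimated, leaving the curve looking fine.

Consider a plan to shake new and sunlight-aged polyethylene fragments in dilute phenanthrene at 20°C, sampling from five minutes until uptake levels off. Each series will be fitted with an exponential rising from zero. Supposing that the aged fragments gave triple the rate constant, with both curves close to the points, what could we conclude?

We could conclude little about aging. The zero start is an assumption, like the permeabilities, and the rate constant must accommodate it, like the dye's sensitivity. Plastic often absorbs a quick early dose while diffusion layers develop, and the curve can reach those points only by steepening. Aged fragments might simply have a larger burst and a smaller true constant.

Whereas the dye calculation needs terms removed, this one needs a term added. Ignoring the burst can inflate the constant as much as tenfold, and reverse a ranking. Fit a model that includes the early transient, or at least let the intercept float and delete the (0,0) point. Compare the plastics only after refitting both.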